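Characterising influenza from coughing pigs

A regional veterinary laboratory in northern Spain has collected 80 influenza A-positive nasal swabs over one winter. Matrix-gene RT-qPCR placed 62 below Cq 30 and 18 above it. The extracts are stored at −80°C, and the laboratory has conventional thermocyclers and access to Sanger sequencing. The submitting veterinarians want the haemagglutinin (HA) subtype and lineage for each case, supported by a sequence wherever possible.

The choice of primers largely decides the yield. A universal HA pair seems economical, but such pairs were often validated mainly on avian viruses and may yield sequence from only a small minority of European pig swabs. Abundant RNA and a short product cannot be relied on to overcome poor binding. Adding degeneracy also dilutes each matching primer variant. Give each lineage its own pair instead.

1. Build four alignments of recent regional swine sequences: avian-like H1, human-like H1, pandemic H1 and H3.
2. From each, choose primers enclosing about 180–230 bases across the cleavage site. Keep degenerate positions few and the 3′ ends closely matched. Relocate any primer that fits its lineage badly.
3. Combine all eight primers, each at 0.2 µM, in a one-step RT-PCR. Include positive and no-template controls.
4. Incubate at 48°C for 30 minutes and 94°C for 2 minutes. Run 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes, adapting enzyme-specific steps to the kit.
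5. Gel-purify the products, sequence them and compare them with lineage references. Fine clade assignment requires longer sequences.

For budgeting, allow overall recovery of roughly nine in ten below Cq 30 and one in six above. Here, 62 × 0.9 + 18 ÷ 6 gives about 59 sequences, or three quarters of the collection. These rates rest on limited evidence, and mismatch is a likely explanation rather than a proven one. Revise the budget after a pilot containing all four lineages. When a strong sample fails HA but amplifies another segment, inspect primer fit before repeating it.

Where a label suffices, begin with lineage-specific multiplex RT-qPCR, which copes better with weak swabs. Sequence its dropouts, update the assay accordingly, and confirm that both methods agree on a subset.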